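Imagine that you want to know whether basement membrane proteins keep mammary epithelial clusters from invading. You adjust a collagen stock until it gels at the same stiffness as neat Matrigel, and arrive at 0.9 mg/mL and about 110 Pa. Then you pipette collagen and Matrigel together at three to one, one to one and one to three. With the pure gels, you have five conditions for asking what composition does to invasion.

A matrix specialist would spot that the collagen starts out dilute and that every drop of Matrigel replaces some of it. At one to one, you have 0.45 mg/mL, which alone would keep only about a quarter to an eighth of its stiffness. Can the Matrigel rescue it? It is at half strength too, and it may hinder fibrils from joining.

So expect a plateau through about 25% Matrigel, a valley below both pure gels at 50% to 75%, and recovery at 100%. That shape has not been widely tested, so you must measure your blends.

Use one lot and at least three gels each. Polymerise them on the rheometer at 37 °C for half an hour, then record G′ at 1 Hz and 1% strain. For a rough, unvalidated reference, square each component's volume fraction, multiply by its pure modulus, and add. Here, equal parts give 55 Pa. Higher readings hint at reinforcement and lower ones at interference.

If invasion changes in that valley, you cannot say whether ligands, softness or lost connections did it.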